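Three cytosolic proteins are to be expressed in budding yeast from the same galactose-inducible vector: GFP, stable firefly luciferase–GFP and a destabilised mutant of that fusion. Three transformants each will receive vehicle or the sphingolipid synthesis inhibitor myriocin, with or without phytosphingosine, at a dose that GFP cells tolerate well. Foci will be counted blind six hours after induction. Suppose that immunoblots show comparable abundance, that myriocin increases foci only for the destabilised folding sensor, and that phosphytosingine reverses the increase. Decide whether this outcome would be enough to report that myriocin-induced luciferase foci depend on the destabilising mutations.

The claim turns on the comparison between the two luciferase fusions. They share a vector, promoter, fluorescent tag and compartment, so the destabilising mutations are what distinguishes them. Had you compared the sensor only with GFP, the foci might have reflected something about luciferase itself, such as its size or its modest stability even without mutations. The stable fusion covers that possibility, while GFP alone shows whether the tag gathers under treatment.

Expression is the next plausible explanation. Disturbing sphingolipids could alter galactose uptake or protein turnover, and a more abundant protein may form foci simply because it is more concentrated. But in the outcome you describe, the immunoblots show comparable abundance. That also means the stable fusion is not staying diffuse merely because little of it was made.

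Could the cells just be sick? The dose is well tolerated by GFP cells, and indiscriminate damage sits poorly with two proteins showing no increase. Cells carrying the mutant might be more stressed by myriocin than the others, but that would itself be a consequence of the mutations and would leave your statement true. An unrelated action of the drug becomes unlikely when phytosphingosine, which enters the pathway downstream of the blocked step, reverses the effect. Vehicle cultures account for any foci the mutant forms anyway, three transformants guard against an odd clone, and blind counting keeps expectation out of the scores.

What remains open is mechanism. The foci could be insoluble aggregates or reversible quality control deposits, and the rescue does not identify which sphingolipid matters, since phytosphingosine feeds several products. Your sentence asserts none of those things, so solubility assays or chaperone colocalisation would be answering a further question.

Yes, that outcome would be enough. Report that, under these conditions at six hours, the myriocin-induced increase in luciferase foci depends on the destabilising mutations and is reversed by phytosphingosine.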